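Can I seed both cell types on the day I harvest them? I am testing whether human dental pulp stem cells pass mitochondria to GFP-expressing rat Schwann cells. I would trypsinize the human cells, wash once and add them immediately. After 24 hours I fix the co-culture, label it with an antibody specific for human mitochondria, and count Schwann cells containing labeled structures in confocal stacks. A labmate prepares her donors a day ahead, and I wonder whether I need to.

Yes, you can seed them the same day. Preparing donors a day ahead matters when they are loaded with a dye such as MitoTracker before mixing. That dye keeps seeping out after rinses and accumulates in the recipients' own mitochondria, imitating transfer. Such donors need extensive washing, roughly 24 hours attached in dye-free medium, and further washes when collected.

Your label is an antibody applied after fixation. While the cells are alive together, the donors hold no dye that could escape, and the signal depends on a human antigen being present. Waiting would therefore remove no source of error.

Go ahead with your harvest, single wash and 24-hour co-culture, then fix, permeabilize and immunostain as usual. Process Schwann cells alone to check cross-reactivity and set your threshold, and pulp cells alone to show that the antibody works. Use orthogonal views to establish that each labeled structure lies within the green cytoplasm. Report the number of Schwann cells with internal human mitochondrial signal divided by the total number examined.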